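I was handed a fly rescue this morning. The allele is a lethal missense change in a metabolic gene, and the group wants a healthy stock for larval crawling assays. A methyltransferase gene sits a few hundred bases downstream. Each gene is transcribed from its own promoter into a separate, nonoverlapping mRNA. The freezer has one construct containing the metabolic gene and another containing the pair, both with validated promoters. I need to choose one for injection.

I should inject the single-gene construct. I would want both coding sequences if the proteins came from one message, because a point mutation can then deplete the partner too, leaving rescued animals alive but impaired. Here each gene makes its own mRNA, so there is no shared message for the missense change to disturb. Proximity alone gives me no reason to add the methyltransferase. I will cross the transgene into the mutant background, confirm that homozygotes survive, and compare their crawling with background-matched wild type as usual.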